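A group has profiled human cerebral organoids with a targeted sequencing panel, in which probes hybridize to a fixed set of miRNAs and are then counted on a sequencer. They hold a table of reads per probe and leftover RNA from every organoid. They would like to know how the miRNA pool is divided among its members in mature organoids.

A probe's count is roughly C = kN, where N is the number of molecules and k is the probe's response. If a probe is missing or fails, even an abundant miRNA reads as background. Omitting a share f shrinks the total to 1 − f of its proper size, inflating all remaining shares by 1/(1 − f).

Rechecking strong signals cannot uncover this, so biology must also guide the choice of qPCR targets. Here that means including miR-124. Limited evidence shows that the nCounter human v1 assay can miss it, and synthetic miR-124 would test whether this panel does.

With near-doubling per cycle and similar reverse-transcription efficiencies, qPCR on the same RNA gives N(target)/N(anchor) ≈ 2^(Cq anchor − Cq target). An anchor is a miRNA quantified well by both methods. If its probe response is typical, multiplying by its count gives:

Estimated target count = anchor count × 2^(Cq anchor − Cq target).

For a missed target, calculate this in each organoid with at least two anchors. Substitute the mean and recalculate totals, shares and ranks. Flag the value as qPCR-derived and report the anchors' spread. Exact percentages require calibration with synthetic standards.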